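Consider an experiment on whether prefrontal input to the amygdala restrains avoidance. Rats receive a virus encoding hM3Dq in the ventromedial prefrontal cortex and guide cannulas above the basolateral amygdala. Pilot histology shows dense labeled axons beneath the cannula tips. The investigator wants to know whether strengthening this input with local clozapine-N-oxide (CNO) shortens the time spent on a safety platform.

Most investigators would infuse CNO and call the pathway activated, since hM3Dq excites cell bodies. On terminals, however, the receptor can suppress transmission. In slices of this projection, provisionally expect evoked currents to shrink by about a third. The evidence is thin, varies between laboratories, and does not establish what happens in vivo, so measure the direction yourself.

Co-express channelrhodopsin with hM3Dq, prepare channelrhodopsin-only controls, and wait about six weeks. In amygdala slices lacking prefrontal cell bodies, record excitatory currents of about 100 pA at −70 mV in picrotoxin. Give two light pulses 50 ms apart every 30 seconds. After five stable minutes, add 10 μM CNO and average the final five minutes. Calculate 100 × (CNO − baseline)/baseline and apply a two-sided test. A smaller first current with a larger second-to-first ratio suggests reduced release, provided controls remain unchanged.

The avoidance study should proceed as an activation experiment only if transmission rises. Otherwise, consider optogenetic terminal stimulation, which needs separate validation.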